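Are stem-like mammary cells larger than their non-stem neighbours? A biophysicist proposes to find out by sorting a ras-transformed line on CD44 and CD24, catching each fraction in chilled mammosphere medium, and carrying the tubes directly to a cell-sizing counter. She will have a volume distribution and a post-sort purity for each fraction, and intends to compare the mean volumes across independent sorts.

A tube's mean volume is pS + (1 − p)N, where p is its stem-like share and S and N are the two types' mean volumes. Comparing tubes therefore estimates S − N provided both remain nearly pure. Attached growth in mammosphere medium breaks that condition in HMLER cells: within two weeks, stem-like cultures become mixed and non-stem cultures die. Labs' results differ, so anyone expanding cells should test media, starting with complete medium containing 10% serum. Here measurement is immediate, so p keeps its post-sort value. She should use her chosen medium and compare the means directly.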